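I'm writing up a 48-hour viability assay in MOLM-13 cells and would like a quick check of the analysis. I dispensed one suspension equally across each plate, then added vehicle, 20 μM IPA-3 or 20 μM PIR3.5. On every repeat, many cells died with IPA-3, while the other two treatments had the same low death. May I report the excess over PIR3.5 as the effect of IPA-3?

A rushed subtraction would understate the effect if PIR3.5 were itself killing the cells, as it can in lines such as HL-60. Yours matches vehicle under the actual assay conditions, so that problem is absent. With one equally divided suspension, differences in line or density cannot skew exposure either.

Go ahead. For each repeat, subtract percent death with PIR3.5 from percent death with IPA-3, then report the mean difference and its uncertainty beside all three groups. This argues against shared redox toxicity, although it does not prove that PAK inhibition causes the death.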